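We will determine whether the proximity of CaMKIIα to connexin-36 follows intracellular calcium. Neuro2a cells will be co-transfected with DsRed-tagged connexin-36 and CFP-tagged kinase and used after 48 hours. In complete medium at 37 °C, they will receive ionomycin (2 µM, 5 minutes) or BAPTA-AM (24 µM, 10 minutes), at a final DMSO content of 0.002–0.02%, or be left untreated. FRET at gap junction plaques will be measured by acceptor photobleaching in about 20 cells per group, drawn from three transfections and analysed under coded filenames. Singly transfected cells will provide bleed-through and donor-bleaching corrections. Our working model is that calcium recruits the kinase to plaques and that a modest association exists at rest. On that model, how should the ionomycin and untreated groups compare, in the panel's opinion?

The panel expects higher FRET efficiency at plaques in ionomycin-treated cells than in untreated cells, with the untreated group showing a modest signal above the donor-only control.

Ionomycin at 2 µM in calcium-containing medium will raise cytosolic calcium well within five minutes. On the applicants' model, calcium-bound calmodulin then activates CaMKIIα and recruits it to connexin-36, placing more CFP donors within a few nanometres of DsRed acceptors. Bleaching the acceptor should therefore produce a larger fractional rise in CFP fluorescence. BAPTA-AM should bring the signal below the untreated level to the extent that the resting association also depends on calcium.

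Because the untreated cells receive no solvent, the panel considered whether DMSO could account for a difference. The highest content, 0.02%, is roughly 3 mM and is one fifth of the 0.1% routinely tolerated by cultured cells. Appreciable effects on membranes or calcium generally require concentrations around a percent or more. A few minutes at this dilution would be negligible beside the action of a calcium ionophore, so the untreated cells are an adequate comparator.

The singly transfected controls address bleed-through and donor bleaching, and coded filenames protect the analysis from bias. The model does not fix the size of the increase, but if it is correct, ionomycin should exceed the untreated value consistently across the three transfections.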